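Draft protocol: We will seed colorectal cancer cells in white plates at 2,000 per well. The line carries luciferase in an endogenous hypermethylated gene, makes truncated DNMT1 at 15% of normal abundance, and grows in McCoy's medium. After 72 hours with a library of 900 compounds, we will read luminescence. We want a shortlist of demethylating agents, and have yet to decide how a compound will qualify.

Comments: The assay gets its sensitivity from a broad alteration, but is meant to report on one narrow process. Such alterations tend to remove several things together, and the one we had in mind collects the credit. Detergent clearing of brain tissue is an example: the loss of MRI contrast is ascribed to lipids, probably too generously, since the tissue also swells and can lose iron.

Here, cutting down DNMT1 probably also weakens the platform on which histone-modifying repressors assemble. A shortlist based on brightness would therefore overcount demethylating agents.

These cells keep their promoter methylation without keeping full silencing. EZH2, EED and class I HDAC inhibitors can each induce about tenfold or more while methylation stays put, whereas parental and UHRF1-hypomorphic cells respond far less. Qualify compounds as follows.

1. Run 72-hour dose series of decitabine, tazemetostat (around 1 µM) and mocetinostat (around 300 nM) in this line and its parent.
2. Divide each signal by that line's vehicle signal.
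3. If hits are numerous, consider a UHRF1-hypomorphic counterscreen.
4. Bisulfite-sequence the promoter after treatment, and shortlist only compounds that reduce methylation.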